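Among *E. coli* K-12 mutants selected for poor pelleting and grown at 30°C in LB medium with 0.2% glycerol, the slimiest (most mucoid) strain on plates has the lowest capsule gene expression in broth. Ranking by eye therefore underrates less mucoid strains, whose 24-hour expression can be several times higher.

The likely explanation is that mucoidy reflects how much of the capsule polymer, colanic acid, is shed rather than kept attached. Alternatively, the slimiest strain may simply make more polymer on agar than in broth.

Attached polymer makes these cells resist pelleting, so discarding the supernatant can lose them. Resistance is pronounced at 24 hours and generally weaker in defined media. It is largely absent during exponential growth or in unsupplemented LB, and absent at 37°C, although whether mucoidy tracks expression at that temperature isn't established.

1. Check pelleting before harvesting. Spin 1 ml at 3,300 × g for 10 minutes and compare mid-depth turbidity with starting turbidity, alongside the parent strain. If the culture clears and pellets like the parent, harvest with at least that spin. Otherwise, keep the liquid, try a harder, longer spin, and verify cell recovery. Even 15,000 × g for 30 minutes can leave cells suspended.

2. Rank expression by quantitative reverse-transcription PCR (RT-qPCR) of the capsule gene *wza*, normalizing to 16S rRNA and then to the parent. Match the medium and temperature to your plates. Sample both exponential and 24-hour cultures, because strains can swap rank. Large transcript differences can accompany small polymer differences, so this ranks expression only.

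3. If polymer matters, one workable recipe is to boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. Assay fucose, a sugar in the polymer, against standards with sulfuric acid and cysteine at 400 nm. For shed polymer, spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. Avoid 0.45 µm filters, which retain the polymer.

Plates are enough when sliminess itself is the trait of interest, or to see whether a deletion abolishes it.

Whether mucoidy also misleads in other *E. coli* strains, other species or other capsule types isn't established. There, check pelleting, then run RT-qPCR for a capsule gene on several strains of differing sliminess, grown under the conditions you care about. Leave nonmucoid strains out of this ranking, because they can create false agreement. If the orders agree, use plates as a rough guide for those strains and conditions. If they disagree, rank by RT-qPCR. If you have only plates, describe the colonies and leave expression unranked.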